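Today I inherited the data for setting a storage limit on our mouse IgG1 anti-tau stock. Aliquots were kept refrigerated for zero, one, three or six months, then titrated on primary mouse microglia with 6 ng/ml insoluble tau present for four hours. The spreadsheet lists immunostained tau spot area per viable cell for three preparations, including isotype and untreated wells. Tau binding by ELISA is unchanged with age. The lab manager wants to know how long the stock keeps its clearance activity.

The expiry date depends on which direction I call active. These cells were degrading tau while taking it up, and an IgG1 with a working Fc should lower the stain, perhaps by half. An aged aliquot that still binds tau but has lost Fcγ receptor binding could let complexes accumulate above control. If I equated brightness with potency, spoiled stock would look improved, and the ELISA would not warn me.

I will subtract background to get S, then calculate 1 − S(aliquot)/S(isotype) for each dose within each preparation. After agreeing an acceptable loss with the manager, I will set the limit at the last age before the lowering curve falls outside that margin relative to fresh stock.

Support for this direction is narrow, so I need to verify it with our fresh antibody. Anti-CD16/CD32, started 1.5 hours early and titrated up to about 3 µg/ml, should bring tau back. Bafilomycin A1, started an hour early with and without antibody, will test lysosomal involvement. I must also confirm that our detector is non-mouse and recognises a distant epitope.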